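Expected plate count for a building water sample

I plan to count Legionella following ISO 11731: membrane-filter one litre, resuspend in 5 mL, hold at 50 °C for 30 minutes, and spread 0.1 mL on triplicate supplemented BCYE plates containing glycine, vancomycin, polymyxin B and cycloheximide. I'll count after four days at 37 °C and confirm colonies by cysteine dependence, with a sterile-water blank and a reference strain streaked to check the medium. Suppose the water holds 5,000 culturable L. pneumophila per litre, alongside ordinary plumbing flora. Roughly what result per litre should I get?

With perfect recovery, 5,000 organisms in 5 mL would give 100 colonies per 0.1 mL plate, each colony representing 50 CFU per litre. That calculation assumes that cells from plumbing behave like a vigorous laboratory culture.

Some cells remain on the membrane during resuspension, and heat and selective agents suppress others, particularly those already stressed by starvation or disinfectant. Together these steps can easily remove half or more of the count. A streaked reference strain shows that the medium supports growth but measures none of these losses.

The four-day reading adds a further loss. Environmental Legionella recover slowly, especially after heating and on selective agar, and many colonies become recognisable only later. ISO 11731 calls for seven to ten days. Overgrowth by other flora should be a smaller problem, given the heat and antibiotics.

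The likely result is therefore well below 5,000: as a rough estimate, 500–1,500 CFU per litre, or 10–30 colonies per plate, and possibly fewer. That could place the water on the wrong side of a 1,000 CFU per litre action level. Plates should be read through day ten, with untreated and acid-treated portions alongside, and recovery should be measured by taking a quantified spike through the whole procedure.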